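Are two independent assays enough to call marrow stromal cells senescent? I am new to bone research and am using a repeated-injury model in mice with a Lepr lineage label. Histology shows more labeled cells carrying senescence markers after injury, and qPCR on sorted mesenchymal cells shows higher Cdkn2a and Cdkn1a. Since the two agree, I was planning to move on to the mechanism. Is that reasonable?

Not yet, because neither assay establishes cell identity. The label records ancestry, and repeated injury turns labeled stroma into adipocytes, where the staining mainly lies. Sorting loses most of those cells, so your two assays sample different populations.

Add perilipin and LepR to your stains and assign nuclei through z-stacks. In each animal, count total and positive cells per area separately for adipocytes and LepR-positive cells lacking perilipin. Extra adipocytes staining at the control frequency indicate changed composition. To argue for stromal senescence, you need the frequency to climb within stroma itself.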